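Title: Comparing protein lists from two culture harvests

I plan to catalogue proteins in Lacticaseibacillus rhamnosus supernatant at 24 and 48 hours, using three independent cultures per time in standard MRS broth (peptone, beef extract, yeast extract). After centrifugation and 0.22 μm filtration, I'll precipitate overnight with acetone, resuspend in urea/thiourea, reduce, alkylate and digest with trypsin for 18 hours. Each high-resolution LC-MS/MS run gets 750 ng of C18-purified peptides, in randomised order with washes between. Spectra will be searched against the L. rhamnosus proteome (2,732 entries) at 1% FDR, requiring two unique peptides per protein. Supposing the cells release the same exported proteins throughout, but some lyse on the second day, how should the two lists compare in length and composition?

The 48-hour list should be longer, containing most of the 24-hour list plus a set of mainly cytoplasmic proteins.

Both lists should include exported proteins such as the cell wall hydrolases p40 and p75, along with shed surface proteins and lipoproteins. Lysis will add ribosomal proteins, translation factors, chaperones and metabolic enzymes, so the proportion of entries with signal peptides will fall. Some abundant cytoplasmic proteins, such as GAPDH and enolase, will probably be present at 24 hours already and gain peptides by 48 hours.

MRS contains plenty of animal and yeast peptides, so could these be mistaken for bacterial proteins? An occasional conserved peptide could match, but a false protein entry needs two unique peptides passing high-resolution matching at 1% FDR. That should be rare, and the same broth is present at both times, so it would not produce a large cytoplasmic set specific to the second day. Broth material will take up some of the injected mass and limit depth in both lists, without reversing the comparison.

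Because each run receives a fixed 750 ng, the proteins released by lysis will also compete with exported ones for detection. A few faint exported proteins may drop below the two-peptide threshold at 48 hours even though they are still being released. With partial lysis, those losses should be outnumbered by the new intracellular identifications.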